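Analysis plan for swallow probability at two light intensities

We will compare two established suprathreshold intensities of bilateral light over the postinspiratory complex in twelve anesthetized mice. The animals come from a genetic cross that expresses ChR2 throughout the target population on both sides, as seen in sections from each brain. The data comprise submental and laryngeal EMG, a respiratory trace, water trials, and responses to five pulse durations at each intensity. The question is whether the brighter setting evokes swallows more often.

Trials will receive the conventional labels of swallow, laryngeal activation or no response. An additional class is warranted when a viral injection leaves few, unevenly distributed ChR2 neurons, because stimulation can then yield bursts in both muscle groups that peak larynx first and end with the light. Expression in this cohort is inherited, complete and bilateral. We will therefore use the standard scheme without stratifying animals by cell count.

A swallow will be identified by the submental-then-laryngeal sequence seen in that animal's water trials, with activity persisting beyond brief pulses. It need not match water swallows in amplitude or duration. Predominantly laryngeal activity that tracks the pulse will be labeled laryngeal activation. Scorers will be blind to intensity, and a second reader will review unclear trials.

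Swallow occurrence will be analyzed by mixed-effects logistic regression, with intensity, pulse duration and respiratory phase bin as fixed effects and mouse as a random effect. We will report the intensity effect with its 95% confidence interval, alongside each animal's swallow proportions.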